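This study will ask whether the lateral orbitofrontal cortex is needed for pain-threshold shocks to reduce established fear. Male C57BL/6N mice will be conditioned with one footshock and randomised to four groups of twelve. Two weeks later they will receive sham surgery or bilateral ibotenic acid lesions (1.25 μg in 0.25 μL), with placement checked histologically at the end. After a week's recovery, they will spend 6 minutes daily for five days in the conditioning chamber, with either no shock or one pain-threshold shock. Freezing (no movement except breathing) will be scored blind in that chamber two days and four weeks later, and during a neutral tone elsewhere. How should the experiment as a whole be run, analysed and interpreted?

I see a two-by-two design in which the key evidence is whether the lesion changes the effect of the weak shocks. Lesioning after conditioning protects acquisition, and the no-shock groups capture ordinary extinction from chamber exposure.

Could altered locomotion mimic a change in fear? A general shift would affect both lesioned groups, so it largely drops out of the shock versus no-shock comparison. It would have to push freezing near a floor or ceiling to hide that difference, which seems unlikely for a confined orbitofrontal lesion. Freezing before the first weak shock and movement before the neutral tone provide checks.

I also wonder whether lesions alter shock sensitivity. A large change is unlikely because flinching and jumping depend mainly on spinal and brainstem circuits, and recording shock reactions would reveal one.

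I would run the study as planned, with a predefined shock intensity, matched handling and histological exclusions made blind to behaviour. I would analyse contextual freezing with lesion, shock and test time as factors and mouse as a random effect, making the lesion-by-shock interaction the primary result. Tone freezing should be analysed separately as generalised or sensitised fear. If shocks reduce freezing in shams and significantly less in lesioned mice, with comparable no-shock groups, the region is needed for the full effect, and the four-week test shows its durability. Similar reductions argue against necessity, within the interaction's confidence interval. Without a reduction in shams, necessity remains untested.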